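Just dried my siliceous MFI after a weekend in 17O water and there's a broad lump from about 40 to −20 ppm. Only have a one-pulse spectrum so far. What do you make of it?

That is most likely framework Si-O-Si oxygen, which would mean your exchange worked. These sites have isotropic shifts around 35 to 50 ppm and quadrupolar couplings a little over 5 MHz, so even under MAS they spread over tens of ppm towards lower shift. MFI has 26 or more distinct oxygen sites, so a lump is normal. A weekend is long enough even at room temperature and with very few defects, because a little water enters the hydrophobic pores and Si-O-Si bonds break and re-form.

Silanols may contribute some intensity at the low-shift end. Leftover water is less likely to matter, since it usually gives a narrower line near 0 ppm. I'd check in this order:

1. Run a rotor-synchronised Hahn echo with soft, central-transition-selective pulses, spinning at 15 to 20 kHz if the rotor allows. This removes dead-time distortion. Start with a 1 s recycle delay and check a longer one, because dry frameworks can relax slowly.
2. Compare the nutation with liquid water. At low RF power, framework oxygen reaches its maximum at about a third of water's 90° pulse length, whereas mobile water behaves like the reference. If you find water, dry further under vacuum at about 100 °C.
3. Compare spectra with and without proton decoupling, or try cross-polarisation from protons with a contact time around 100 µs. Silanols should respond most, although a null result won't exclude them.
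4. If the signal is strong enough, run a triple-quantum MAS overnight, which excludes mobile water. Overlapping ridges with couplings near 5 MHz confirm Si-O-Si. If it is too weak, try a higher field, where the second-order width in ppm falls with the square of the field.

For an enrichment estimate, compare short-pulse spectra of weighed samples against a known labelled solid. If you need more signal, use double-frequency sweep enhancement or repeat the exchange warmer or for longer, though room-temperature uptake can level off within about a week. Stirring can increase exchange but also add silanols, so check by 29Si NMR. A peak near 380 ppm would just be the zirconia rotor.

Meanwhile, keep the powder dry and don't rinse it, because ordinary water can take the label back out.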